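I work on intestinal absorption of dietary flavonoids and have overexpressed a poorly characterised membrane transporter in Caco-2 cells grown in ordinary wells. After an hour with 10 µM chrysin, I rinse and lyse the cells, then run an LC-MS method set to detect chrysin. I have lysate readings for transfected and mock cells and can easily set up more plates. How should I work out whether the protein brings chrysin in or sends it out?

In cells that conjugate a compound quickly, the unchanged parent is a small part of what they hold, and it need not follow the total. Caco-2 cells readily turn chrysin into glucuronide and sulfate. An exporter could therefore lower the total load while free chrysin stays level or even climbs, so your present readings cannot settle direction.

1. Compare dosed and undosed mock cells to locate the metabolites. Glucuronidation adds 176.032 Da, and sulfation adds 79.957 Da.
2. Dose fresh wells with matched cell numbers, and promptly freeze both the medium and the cells.
3. Quantify chrysin and each conjugate in both, using conjugate standards. This is the change that matters most.
4. Add up all forms as moles per well, and divide the cellular total by the combined total for cells and medium.
5. Check that combined total against the dose, because uneven losses can resemble transport.

A smaller cellular share than in mock wells, with more outside, favours net efflux. The converse favours uptake. Neither outcome tells you whether the protein carries chrysin itself or a conjugate.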